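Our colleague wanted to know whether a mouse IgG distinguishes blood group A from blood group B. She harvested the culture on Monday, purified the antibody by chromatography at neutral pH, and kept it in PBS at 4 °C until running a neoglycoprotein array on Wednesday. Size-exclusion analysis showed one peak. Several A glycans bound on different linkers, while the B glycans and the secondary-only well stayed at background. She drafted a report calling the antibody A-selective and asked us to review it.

Her reading is sound. IgG can acquire misleading array binding when it is frozen without a stabilizer or exposed to strong acid during elution, and a normal size-exclusion trace does not exclude that damage. This preparation, however, went from neutral purification to the refrigerator to the slide within two days. Neither stress occurred, so she has no reason to add stabilizer and repeat the experiment. She can finish the analysis in the ordinary way.

1. Inspect the scan and flag dust, scratches and misprinted spots, since these distort intensities regardless of the antibody.
2. Subtract local background from each spot and average the replicates, checking that they agree.
3. Compare each feature with the secondary-only well to exclude binding by the detection reagent.
4. Check that the strongest spots are below scanner saturation. If they are not, rescan at lower gain so that differences among them can be seen.
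5. Group the glycans by structure and compare A with B and the H precursor, matching linker and density where possible. Her signal follows the A determinant across linkers, which supports recognition of the sugar itself.
6. Run a dilution series if she wants to rank the A glycans or state how strong the preference is. Describe any fitted affinities as apparent, because IgG can bind the surface with both arms.
7. Confirm the preference by an independent assay, as for any new specificity. Flow cytometry on typed red cells would suit this antibody.
8. Report the antibody concentration, the sample history and the glycans tested, and limit the claim to those glycans.

The review supports her conclusion that the antibody is A-selective on this array. The preparation she has is suitable for the remaining measurements, and the report can go forward.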